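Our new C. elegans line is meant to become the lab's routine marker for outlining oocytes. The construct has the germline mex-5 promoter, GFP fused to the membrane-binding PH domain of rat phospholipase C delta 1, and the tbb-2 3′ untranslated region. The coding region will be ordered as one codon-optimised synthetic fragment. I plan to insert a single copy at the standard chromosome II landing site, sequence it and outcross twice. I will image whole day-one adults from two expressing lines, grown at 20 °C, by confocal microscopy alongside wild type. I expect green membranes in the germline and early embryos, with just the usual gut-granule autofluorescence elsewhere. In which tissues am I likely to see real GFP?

Let's see what each piece could contribute. The mex-5 promoter should drive transcription in the germline. The tbb-2 3′ UTR is permissive, so it should allow translation from the distal gonad through to the oocytes. It wouldn't suppress a stray somatic transcript, but it gives us no particular reason to expect one either.

Could the coding region supply that transcription? A stretch of rat DNA might happen to contain motifs that a worm reads as an enhancer. But you're ordering the whole region codon-optimised, so the native rat nucleotide sequence won't be preserved. Recoding could create a new motif by chance, though nothing here points to one, or to any particular tissue.

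Then there's the protein. The PH domain binds PIP2, which puts it on plasma membranes, and it also binds IP3, so a large excess could disturb signalling. That is a question of dose, which a single copy limits, and it wouldn't move GFP into another tissue. The fusion has no secretion signal, so I wouldn't expect it in the sheath cells or coelomocytes. The sheath lies so close to the oocytes that it could look outlined, and any labelled sperm could make the spermatheca look positive, but both signals would belong to germ cells. Maternal protein and RNA will also pass into embryos, lighting up somatic blastomeres too, then fade far too early to label adult tissues.

As for the insertion, a single copy at the standard site avoids the rearrangements and heavy silencing of arrays, and that site supports germline expression. Sequencing checks the construct, and you're choosing lines that express. Gut granules will glow, but wild type imaged alongside will identify them.

So I expect real GFP on germ-cell membranes throughout the gonad, clearly outlining the oocytes, and in early embryos in the uterus, with perhaps a weak signal in sperm. I don't expect it in adult somatic tissues. Go ahead and build and image the lines as planned.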